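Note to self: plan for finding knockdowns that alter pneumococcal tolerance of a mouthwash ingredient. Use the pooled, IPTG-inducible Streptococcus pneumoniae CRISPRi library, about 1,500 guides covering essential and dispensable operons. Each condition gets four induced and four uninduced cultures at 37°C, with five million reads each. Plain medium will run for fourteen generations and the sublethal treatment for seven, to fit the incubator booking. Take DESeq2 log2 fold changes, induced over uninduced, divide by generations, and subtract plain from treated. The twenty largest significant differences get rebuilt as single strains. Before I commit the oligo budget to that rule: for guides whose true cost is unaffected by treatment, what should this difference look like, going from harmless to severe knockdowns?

The plain cultures run for fourteen generations and the treated ones for seven, so the subtraction depends on division making them comparable. That works if a guide's log abundance falls in a straight line from the moment of induction, as it would for a deletion mutant with a fixed cost. Here, though, dCas9 must accumulate and existing protein must dilute before growth suffers.

Suppose that delay is three generations, purely for illustration. The plain arm then shows eleven fourteenths of the true cost per generation, while the treated arm shows only four sevenths. Both values are negative, so treated minus plain is positive, at about a fifth of the cost. Harmless guides sit near zero, and increasingly costly ones look increasingly protected by treatment.

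At the severe end, depletion also has a floor. Five million reads over 1,500 guides gives roughly 3,300 each, allowing eleven or twelve halvings at best, and cells that escape repression could halt the decline sooner. The longer run reaches that floor first. If it stalls at seven halvings, it scores minus 0.50 per generation, against minus 0.57 for a complete arrest in the treated arm. The difference has now turned negative, imitating sensitisation.

Four replicates will not rescue this, because a reproducible bias simply becomes significant. The uninduced controls handle starting abundance but cannot remove the delay. Normalisation worries me less, since most guides should be nearly neutral, and the depth is ample for moderate effects.

I therefore expect a hump: zero for harmless guides, positive for moderate to strong ones, then falling and possibly negative for the most severe. Those artefacts could fill my top twenty. I will harvest both arms at seven generations, which fits the booking, and check that the difference is flat against average depletion before ordering oligos. I am confident the original rule is biased, but less sure the curve crosses zero.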